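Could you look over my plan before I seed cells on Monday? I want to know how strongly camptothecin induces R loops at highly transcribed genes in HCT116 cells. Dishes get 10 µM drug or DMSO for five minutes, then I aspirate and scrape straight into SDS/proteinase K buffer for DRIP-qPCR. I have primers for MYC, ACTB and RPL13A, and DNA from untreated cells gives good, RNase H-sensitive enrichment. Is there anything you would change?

Change the harvest so that the cells spend about 15 minutes without drug before they meet SDS.

Camptothecin holds topoisomerase I (Top1) on cut DNA, close to the hybrids it induces. SDS denatures the enzyme before it can reseal, leaving permanent nicks that probably let those hybrids unwind during extraction. You could lose short-lived gains entirely and much of the persistent ones. Your DMSO dishes have few such nicks, so identical handling will not cancel the loss.

1. End the five-minute pulse by aspirating and rinsing with warm PBS.
2. Add prewarmed drug-free medium and incubate for 15 minutes at 37°C, since resealing is enzymatic. Time every dish identically, including DMSO.
3. Aspirate, add room-temperature SDS/proteinase K buffer, and scrape.
4. Add a hybrid-containing spike-in before immunoprecipitation.
5. Divide each locus's percent input by the spike-in's percent input, then divide treated by DMSO. Report both pulse and recovery times.

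Keep your RNase H control, although neither it nor the spike-in can reveal hybrids lost during extraction.

The nick explanation is inferred, and the timing rests on a limited set of loci, so check three things in your cells.

First, compare immediate lysis with recovery at your three genes. Expect larger gains after recovery.

Second, measure trapped Top1 in parallel dishes before and after recovery. Lyse in 1% SDS without proteinase K, sonicate, and precipitate on ice with 0.1 volume of 2.5 M KCl. Wash and deproteinize the pellet, then quantify the same loci. If enrichment persists, try other intervals and take the shortest that brings it near baseline, because hybrids may decay too.

Third, crosslink at the end of the pulse and perform R-ChIP, which immunoprecipitates catalytically inactive RNase H1. A gain seen there and after recovery, but missed after immediate lysis, points to extraction loss.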